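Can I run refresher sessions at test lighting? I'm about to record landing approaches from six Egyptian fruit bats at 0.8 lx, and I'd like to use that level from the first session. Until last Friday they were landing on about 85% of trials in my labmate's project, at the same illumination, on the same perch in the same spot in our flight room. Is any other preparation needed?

Yes, you can stay at 0.8 lx, and ordinary refreshers are enough. An initial stage in a lit room matters when bats have yet to learn where the perch is, because they may fail to pick that up in near darkness. Yours were already finding this very perch under these conditions last week, so that learning is done.

Leave the layout alone, confirm that each bat still lands on 80% of trials on two consecutive days, counting landings after circling, and begin recording.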